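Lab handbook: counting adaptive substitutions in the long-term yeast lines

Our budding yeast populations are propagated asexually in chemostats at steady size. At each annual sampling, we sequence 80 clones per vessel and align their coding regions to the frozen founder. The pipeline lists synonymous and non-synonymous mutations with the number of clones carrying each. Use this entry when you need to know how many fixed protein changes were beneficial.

Keep variants above 75% frequency whenever the checks below indicate hitchhiking. Sweeps in asexual lines fix mildly deleterious mutations, which a 15–75% window tends to credit as adaptive.

1. Bin unfixed variants as low (<15%), medium (15–75%) or high (>75%), because selection affects each differently.
2. Summarise non-synonymous (A) and synonymous (S) counts P per bin as R = PA/(PS + 1). For W, average i × (variants in i clones), including zeros.
3. Separate the regimes with D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all). Bootstrap whole clones, since sites are linked.
4. From fixations k, report a = kA − kS × R for both 15–75% and ≥15%, with counts, to expose the window's effect.
5. Prefer ≥15% when D1 is clearly positive and the narrower estimate is positive, which together suggest hitchhiking.
6. Prefer 15–75% when D1 ≈ 0, D2 < 0 and D3 > 0, because competing beneficial mutations linger at high frequency.
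7. Distrust both when D2 is strongly negative and D3 ≤ 0, because background selection can cause heavy underestimates.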